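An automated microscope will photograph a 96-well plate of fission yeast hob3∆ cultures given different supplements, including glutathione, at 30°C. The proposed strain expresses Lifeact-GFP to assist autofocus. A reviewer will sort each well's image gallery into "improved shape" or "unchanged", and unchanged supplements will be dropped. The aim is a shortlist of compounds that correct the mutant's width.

Tagged cells can look unchanged under a supplement that works. Glutathione restores near-normal width to untagged hob3∆ dug1∆ cells without visibly altering tagged ones, and it does not narrow cells retaining the degrading enzyme Dug1. For other supplements, this is a reason to check.

We will therefore plate untagged hob3∆ and hob3∆ dug1∆, plus wild type, each with untreated wells because the deletion itself improves shape. Calcofluor images will supply septal widths, and rescue will be untreated minus treated width. No supplement will be dropped on tagged galleries alone.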